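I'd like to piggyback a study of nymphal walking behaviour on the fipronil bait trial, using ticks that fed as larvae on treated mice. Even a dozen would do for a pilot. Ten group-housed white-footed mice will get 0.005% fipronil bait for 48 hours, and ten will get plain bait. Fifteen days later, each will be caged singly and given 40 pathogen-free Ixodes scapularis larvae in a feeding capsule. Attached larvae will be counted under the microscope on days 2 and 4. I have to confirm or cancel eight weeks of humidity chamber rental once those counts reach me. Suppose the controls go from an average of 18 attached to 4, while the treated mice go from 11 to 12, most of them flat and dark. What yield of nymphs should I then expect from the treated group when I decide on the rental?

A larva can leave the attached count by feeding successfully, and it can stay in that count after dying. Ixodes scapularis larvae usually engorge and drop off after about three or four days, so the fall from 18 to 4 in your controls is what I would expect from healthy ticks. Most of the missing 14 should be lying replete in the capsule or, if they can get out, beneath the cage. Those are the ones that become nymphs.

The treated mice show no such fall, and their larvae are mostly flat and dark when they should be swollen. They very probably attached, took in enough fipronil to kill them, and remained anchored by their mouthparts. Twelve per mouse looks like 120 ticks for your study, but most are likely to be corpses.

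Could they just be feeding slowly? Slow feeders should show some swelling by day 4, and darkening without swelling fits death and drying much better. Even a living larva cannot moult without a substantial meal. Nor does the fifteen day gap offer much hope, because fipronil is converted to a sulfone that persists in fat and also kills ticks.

What about the other 28 or so larvae on each treated mouse, though? The counts say nothing about them, and a larva under a millimetre long could easily feed unseen and drop off. Even among those counted, a few departures could be offset by late attachments or by corpses noticed only on day 4. Persistent drug also protects only a mouse that ate enough bait, which group housing does not guarantee. If just one mouse shed 14 fed larvae as a control does, it would shift the group average by only 1.4, easily lost in counting error, yet bring you close to your dozen.

So I would not forecast zero, or any firm number, from these figures, and cancelling on them could throw away a workable pilot. Ask for the capsules and the trays or moats beneath the cages to be searched twice daily until feeding ends, with replete larvae recorded for each mouse. Hold the rental until you have that tally, and confirm it if there are enough to leave about a dozen after moulting losses.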